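Can an experiment move its indicator without the assumed cause? Deleting drug-export pumps in Vibrio cholerae raises expression of a gene normally taken to signal iron shortage. The increase comes from a second controller, which senses envelope stress, and it vanishes when that controller is deleted.

In Raman microscopy, switching a liquid crystal with a voltage changes both molecular orientation and the quality of the focus. Raw intensities mix the two until divided by a band that ignores orientation. The common logic is that one intervention has two paths to the signal.

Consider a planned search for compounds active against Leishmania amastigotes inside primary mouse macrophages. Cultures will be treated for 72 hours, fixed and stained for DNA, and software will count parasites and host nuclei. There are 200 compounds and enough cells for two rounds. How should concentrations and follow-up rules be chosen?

Here, too, the treatment can act on the means of detection, giving a result that misstates its intended effect. The second path would be the macrophage's digestion of damaged parasites. If injury halts digestion, lingering parasites could make an active compound look useless. Unlike the optical case, this offers no simple correction by division, because nuclei counts flag injury without measuring clearance.

The precedent is Plasmodium vivax, whose hypnozoite counts often rebound at toxic doses, apparently because clearance needs healthy hepatocytes. For Leishmania this is a suspicion to test. Begin at 10 µM, and carry forward both nontoxic hits and all compounds causing roughly 20% nuclei loss or more, whatever their parasite counts. In the second round, run threefold dilutions. Masking should appear as counts that fall, then rise where host damage begins. Accept only inhibition at concentrations that spare the macrophages.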